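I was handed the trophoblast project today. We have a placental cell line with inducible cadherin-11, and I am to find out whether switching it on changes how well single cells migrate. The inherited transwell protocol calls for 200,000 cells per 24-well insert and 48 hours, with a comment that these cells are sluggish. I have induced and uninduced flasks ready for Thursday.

That many cells will carpet the filter. If induction makes them grip each other, two days of clumping could make better movers look worse. Sluggish or not, they need to go in at 20,000. I'll try both cultures at 4, 8 and 16 hours, within one doubling, and take the earliest countable point where the unswabbed tops show mostly singles. If numbers are thin, I'll count whole filters and add inserts. I don't know that crowding matters here, so I'll run 200,000 too and compare induced-to-uninduced ratios at matching times.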